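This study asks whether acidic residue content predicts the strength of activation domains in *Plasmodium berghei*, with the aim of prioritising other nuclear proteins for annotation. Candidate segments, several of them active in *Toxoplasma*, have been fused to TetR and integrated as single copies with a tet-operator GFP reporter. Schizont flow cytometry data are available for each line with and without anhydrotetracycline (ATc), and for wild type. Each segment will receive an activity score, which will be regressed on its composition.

Scores will be defined against a TetR-only line, which must be built before any model is fitted. Unfused TetR can drive this kind of reporter in *P. berghei*, and ATc removes that signal as well. Scoring the drop with ATc could thus label inert segments as activators and carry the error into every annotation. Activity in *Toxoplasma* will not count as confirmation.

The control will be a single copy with the candidates' locus, promoters and reporter. After checking that TetR protein levels are comparable, we will rerun all lines together, gating schizonts on DNA content.

Each score will be (fusion − wild type) / (TetR-only − wild type), calculated from mean fluorescence without ATc, so that 1 means no added activity. Evidence for the baseline comes from one reporter design. If our denominator proves close to zero, all scores will instead be fusion minus TetR-only.

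All segments will enter the regression, but only those significantly above TetR-only across independent experiments will be labelled activators. Repression by ATc will be tabulated separately as switch performance.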